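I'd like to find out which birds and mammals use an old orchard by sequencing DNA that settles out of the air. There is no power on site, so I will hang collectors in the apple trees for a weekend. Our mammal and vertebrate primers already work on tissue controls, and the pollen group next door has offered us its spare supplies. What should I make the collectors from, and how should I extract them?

Best answer: People usually copy pollen traps and choose something sticky, but trapped DNA must also extract and amplify cleanly. Adhesive plate seals tend to give multiple off-target bands that persist across kits and primers. Paraffin gauze amplifies but yields fewer taxa.

Hang dry sterile cotton gauze for two days, then extract each piece whole with DNeasy Blood & Tissue, without bead beating. Expect roughly twice the taxa of paraffin at its best, although substituting kits can erase most of that advantage. Evidence is limited and collector size may contribute, so compare equal-sized pieces if unsure.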